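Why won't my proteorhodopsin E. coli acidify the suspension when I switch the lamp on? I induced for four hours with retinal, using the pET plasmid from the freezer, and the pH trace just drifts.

My first guess is that buffer or leftover medium is masking the small pH change, but look at the pellet first, since it should be clearly pink or orange.

If it is, wash three times in unbuffered 10 mM NaCl, 10 mM MgSO4 and 0.1 mM CaCl2, and resuspend to an OD600 of about 10 at pH 7 to 7.5. Let it settle in the dark with stirring, then use bright green light through a heat filter, shielding the electrode. Real pumping reverses in darkness and largely disappears with 10 to 30 µM CCCP.

A pale pellet points to poor expression or bad retinal. Freshly transform a DE3 strain such as C43(DE3), since cloning strains lack T7 polymerase, and induce with 0.5 mM IPTG and fresh 10 µM all-trans retinal. If it stays pale, sequence the plasmid.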